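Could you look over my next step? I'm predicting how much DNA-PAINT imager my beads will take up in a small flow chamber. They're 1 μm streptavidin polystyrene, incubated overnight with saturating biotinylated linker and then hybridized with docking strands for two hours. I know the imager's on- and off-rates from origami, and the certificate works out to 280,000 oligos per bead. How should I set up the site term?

Measure the sites your imager actually visits before calculating uptake. Your preparation could have only hundreds per bead, so the certificate might inflate uptake a thousandfold.

Acquire astigmatic HILO movies spanning the full bead, choosing concentration and duration so that k_on × c × t is near one. Combine each run of consecutive localizations into one event and tally them bead by bead. Using your origami rates, simulate tallies for candidate site numbers and pick the match. Check that half the movie gives the same answer, then calculate uptake with those counts and unchanged rates.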